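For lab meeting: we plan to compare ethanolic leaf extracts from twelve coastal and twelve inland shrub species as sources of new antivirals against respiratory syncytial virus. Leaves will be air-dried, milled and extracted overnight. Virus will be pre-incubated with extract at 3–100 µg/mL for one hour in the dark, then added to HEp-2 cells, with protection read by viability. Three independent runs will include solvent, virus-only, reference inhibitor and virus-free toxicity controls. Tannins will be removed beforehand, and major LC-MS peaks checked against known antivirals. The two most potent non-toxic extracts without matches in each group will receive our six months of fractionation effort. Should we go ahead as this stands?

The screen must pick four extracts whose activity is likely to come from something new. Solvent effects, cell toxicity and assay failure are covered by the controls, and three runs limit chance rankings. Tannins, a familiar cause of nonspecific virus inactivation, are removed. The remaining question is whether another commonplace leaf constituent could pass every filter.

Ethanol extracts chlorophyll, and drying and overnight extraction allow some to break down into pheophorbides and related pigments. These enter lipid membranes and generate singlet oxygen in light, inactivating enveloped viruses such as RSV. Pre-incubating virus with extract favours exactly this kind of activity. As an illustration, a pigment of about 600 g/mol making up 0.5% of an extract would reach 0.025–0.8 µM over the dose range. From memory, such pigments can be antiviral below micromolar concentrations, so the amounts could matter, although findings on whether such traces explain an extract's activity vary between laboratories.

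The dark hour helps, but it does not cover mixing, plating or inspection under ordinary lighting, and some activity without light cannot be excluded. Toxicity controls would not necessarily expose the problem, because cells repair membrane damage that virions cannot. Nor would checking major LC-MS peaks reliably catch a potent minor pigment. Replication would simply reproduce the effect, and differences in pigment breakdown between species could then decide the ranking in both habitats.

How much these pigments contribute here is unknown, but there is a real risk of spending six months isolating known chlorophyll products, so the selection step should change. Before the four extracts are chosen, the active ones should be retested beside pigment-depleted portions under subdued light throughout, with depletion confirmed by targeted LC-MS. Fractionation should go to those that retain their potency.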